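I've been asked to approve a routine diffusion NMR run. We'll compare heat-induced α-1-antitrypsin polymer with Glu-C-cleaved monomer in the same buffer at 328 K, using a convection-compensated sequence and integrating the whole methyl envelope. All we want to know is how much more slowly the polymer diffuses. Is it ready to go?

Convection is the standard worry in a warm tube, but the sequence compensates for it.

I am relying on a protease product to represent a subunit, and anything peculiar to such a proxy can get credited to the polymer. Glu-C does leave a peculiarity. Its P5–P4 cut shortens the inserted strand by four residues and moves some methyl peaks by up to 0.3 ppm. If I were mapping shifts, I'd need chymotrypsin's P1–P1′ cut and would put up with losing protein as complex.

Those shifts will be present, but to mislead me they would have to enter the result. I'm measuring how the integrated signal decays with gradient strength, and moving a peak within the envelope doesn't change that. The cleaved pieces stay associated, so either cut gives a monomer of the same mass and essentially the same shape. I'll keep the Glu-C sample and approve the run as written.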